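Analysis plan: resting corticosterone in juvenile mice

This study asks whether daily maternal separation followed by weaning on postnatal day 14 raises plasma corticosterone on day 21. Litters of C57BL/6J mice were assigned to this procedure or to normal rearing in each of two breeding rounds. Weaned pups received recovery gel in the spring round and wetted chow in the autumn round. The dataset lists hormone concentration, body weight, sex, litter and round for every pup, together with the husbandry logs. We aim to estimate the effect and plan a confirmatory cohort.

The rounds will be analyzed separately, because weaning food can determine whether corticosterone rises at all. Chow is expected to leave weight and hormone near control values, while nutritionally incomplete gel may lower weight and raise the hormone. A pooled estimate could describe neither condition.

We will check the gel's composition sheet and record any rescue chow as a treatment change. Using litter means, we will compare separated litters with controls from their own round. Diet coincides with season, so differences between rounds cannot be assigned conclusively to food.

Corticosterone will be plotted against weight within diet and sex. Elevation restricted to underweight pups will suggest, without proving, a nutritional contribution. A rise on incomplete gel will be reported as combined separation and nutritional stress. Normal values on chow will not count as procedural failure.

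The confirmatory cohort will need about 16 × (SD of litter means/difference)² litters per group for 80% power at two-sided α = 0.05, using only data from its intended diet. A difference near zero will prompt reconsideration of diet or outcome.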